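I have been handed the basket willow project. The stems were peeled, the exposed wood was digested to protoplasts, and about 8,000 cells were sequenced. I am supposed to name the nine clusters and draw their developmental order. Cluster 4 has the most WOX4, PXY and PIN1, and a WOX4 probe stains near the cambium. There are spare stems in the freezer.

Cluster 4 tempts me as the root, but peeling removes most initials, and ray parenchyma can express those genes too. I could be starting from an endpoint. The staining cannot decide, since rays cross young xylem.

I will laser-microdissect rays, vessels and fibers from the spare stems, sequence them, and name clusters where whole-transcriptome correlation and shared upregulated genes agree. Only then will I trace backward to origins.

This confusion comes from poplar, and other labs' results are mixed, so I will check whether willow's WOX4 signal follows rays in tangential sections.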